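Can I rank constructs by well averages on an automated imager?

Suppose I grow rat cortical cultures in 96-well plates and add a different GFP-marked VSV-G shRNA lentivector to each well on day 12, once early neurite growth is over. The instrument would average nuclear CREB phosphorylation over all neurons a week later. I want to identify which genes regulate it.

A quick ranking could dismiss real regulators, because untransduced neurons pull each average towards control. Adding hyaluronidase with the vector gets more neurons transduced.

First give control-vector wells 0, 10 or 30 U/mL of fresh bovine testicular Type I-S enzyme for two days or longer. Alone, these doses don't detectably increase death, though higher ones can. Signalling isn't guaranteed to stay normal, so check death three days in, then neuron counts, GFP-positive fraction and CREB phosphorylation at a week. Screen with the lowest dose that improves coverage usefully, unless counts fall or baseline phosphorylation moves.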